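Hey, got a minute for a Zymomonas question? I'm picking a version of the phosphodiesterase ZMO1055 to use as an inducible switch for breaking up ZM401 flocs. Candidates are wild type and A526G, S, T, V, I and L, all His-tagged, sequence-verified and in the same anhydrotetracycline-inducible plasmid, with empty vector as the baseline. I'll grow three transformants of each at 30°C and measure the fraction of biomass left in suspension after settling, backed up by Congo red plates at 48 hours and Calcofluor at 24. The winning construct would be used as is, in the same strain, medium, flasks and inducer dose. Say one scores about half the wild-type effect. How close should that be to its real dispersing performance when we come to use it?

ZM401 flocs are held together by cellulose, and c-di-GMP stimulates the synthase that makes it. Inducing an active ZMO1055 lowers c-di-GMP, so cellulose production falls and more of the culture stays in suspension. Your settling assay measures that end result directly, combining each variant's catalytic activity with its expression, folding and stability.

That did make me wonder whether a substitution at 526 could score low just because there is less protein, or because it tolerates the His tag poorly. That would matter if you were comparing catalytic rates. But you'll be using the very same tagged construct in the same strain, medium and flasks at the same dose, so any such effect comes along with it and is already included in the score.

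So one that scores half should give you about half the wild-type effect in use, within the scatter of your transformants and ordinary day-to-day variation. For example, if empty vector leaves 10% suspended and wild type leaves 80%, expect around 45%.

Induce at the stage you intend to flip the switch, keep the settling time and sampling depth fixed, and rank on the gain in suspended fraction over empty vector. Congo red and Calcofluor should broadly agree, with better dispersers staining less, though they needn't scale proportionally. Pick the winner from the settling numbers, and treat candidates whose differences fall within the replicate spread as tied.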